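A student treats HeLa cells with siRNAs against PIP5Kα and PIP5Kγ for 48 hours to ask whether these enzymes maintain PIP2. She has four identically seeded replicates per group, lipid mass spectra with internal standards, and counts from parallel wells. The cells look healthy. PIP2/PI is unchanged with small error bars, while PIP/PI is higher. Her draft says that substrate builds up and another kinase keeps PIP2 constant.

**Question 1. What must she establish before making that claim?**

She must show that PI per cell stayed steady. Depleting both kinases can lower PI without obvious cell death, and each ratio's fold change equals that lipid's fold change divided by PI's. If PI and PIP2 both fell by 15% while PIP stayed constant, PIP2/PI would be flat and PIP/PI would rise by about 18%. Small error bars cannot expose a bias shared by every replicate, and internal standards correct only for recovery.

Evidence for the PI decrease is narrow, so she must look in her own cells. She should divide PI by its standard alone, compare knockdown with control within each experiment, and use the counts to separate fewer cells from less PI per cell. She can keep the more precise ratios if the confidence interval excludes any shift that would change her conclusion.

**Question 2. What can she report if PI has fallen?**

She should express each lipid relative to its standard and cell count, then calculate the coefficient of variation (CV) among controls. Detecting a fractional change d with 80% power requires roughly 16 × (CV/d)² replicates per group. A CV of 0.20 and a change of 0.15 would require about 29, far beyond her four. Protein or other phospholipids may do no better. If her data cannot resolve the loss, she should report the effect on PIP2 as undetermined.

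**Question 3. Which experiment should follow?**

She should apply a pan-PIP5K inhibitor for about 30 minutes, leaving PI less time to change. She should titrate in cells, where micromolar doses may be needed, stay clear of the solubility limit, and recheck PI at every dose. A second compound strengthens the result, although related compounds can share off-target effects. Compensation becomes worth pursuing, by blotting for any remaining isoform, once PIP2 abundance is shown to be maintained after knockdown.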